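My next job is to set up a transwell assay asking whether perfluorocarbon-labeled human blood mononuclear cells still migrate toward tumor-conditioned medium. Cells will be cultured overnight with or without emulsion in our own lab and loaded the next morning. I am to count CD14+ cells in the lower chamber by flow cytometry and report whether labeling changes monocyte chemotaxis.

Normally I would load equal numbers of viable cells and compare the lower chambers, but that assumes both inputs hold equally many detectable monocytes. In one overnight perfluorocarbon protocol that includes shipping, the measured CD11b+CD14+ share of human mononuclear cells drops to roughly a tenth while viability is preserved. Our cells won't travel, so I don't know that ours will do this. If they do, I could mistake a difference in input for failed migration.

What I need most is a denominator for each culture. I'll harvest each donor's pair identically, add counting beads, and stain for viability, CD45, CD11b, CD14, HLA-DR and CD64. I'll define monocytes through CD64 and HLA-DR, since a shortage of CD14+ events wouldn't tell me whether the cells were gone or just dim. Migration is then live monocytes in the lower chamber divided by live monocytes loaded, with the same gate for both and medium-only wells as background.

I'll size the pilot as though only 5% of the unlabeled CD14+ frequency will show up, then load the full assay by measured monocyte number.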